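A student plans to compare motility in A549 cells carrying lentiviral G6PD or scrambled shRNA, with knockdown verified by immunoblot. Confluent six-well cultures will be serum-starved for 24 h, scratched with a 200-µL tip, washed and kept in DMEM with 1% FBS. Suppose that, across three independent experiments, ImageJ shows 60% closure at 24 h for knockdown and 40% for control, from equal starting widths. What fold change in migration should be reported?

Scratch closure reflects both cell movement and the addition of new cells, so the main question is whether division could explain the extra 20 percentage points of closure in the knockdown.

For that to happen, knockdown cells would have to divide substantially faster than controls. A549 cells double roughly once a day in full serum, but confluence, 24 hours of starvation and maintenance in 1% FBS all slow them considerably. Some division will persist, yet only the difference between the lines could create the gap. The likely direction also argues against this explanation. G6PD supplies NADPH and supports ribose production for growth, so its depletion should slow proliferation or leave it little changed. That would tend to understate a gain in motility. Proliferation is therefore an unlikely source of the result, although parallel cell counts under the same conditions would document this.

Because the starting widths are equal, the closure percentages are directly proportional to the distances advanced. For an illustrative 600 µm scratch, each edge would move 180 µm in the knockdown and 120 µm in the control, or 7.5 versus 5 µm per hour. Neither wound has closed, so the comparison is not compressed by a ceiling.

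The student should report a 1.5-fold increase in migration, calculated as 60% divided by 40%, and describe it as wound closure at 24 hours in 1% FBS relative to scrambled shRNA, with the variation across the three experiments.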